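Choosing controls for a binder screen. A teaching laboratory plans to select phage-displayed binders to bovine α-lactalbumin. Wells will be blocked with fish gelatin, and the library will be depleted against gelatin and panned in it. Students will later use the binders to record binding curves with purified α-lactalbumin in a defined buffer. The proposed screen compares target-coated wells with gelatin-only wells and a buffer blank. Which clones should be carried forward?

The ordinary comparison settles this. Extra testing is needed when a blocker carries a homologue of the target, because clones can survive depletion and still bind that homologue. Lysozyme panned in milk is the familiar case. Here the blocker is gelatin, which derives from collagen and is unrelated to α-lactalbumin, and the binders will meet only purified target afterwards.

Test each clone at the same dilution on target and gelatin-only wells, and subtract the buffer blank. Carry forward those with a reproducibly strong target signal and a gelatin signal near zero.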